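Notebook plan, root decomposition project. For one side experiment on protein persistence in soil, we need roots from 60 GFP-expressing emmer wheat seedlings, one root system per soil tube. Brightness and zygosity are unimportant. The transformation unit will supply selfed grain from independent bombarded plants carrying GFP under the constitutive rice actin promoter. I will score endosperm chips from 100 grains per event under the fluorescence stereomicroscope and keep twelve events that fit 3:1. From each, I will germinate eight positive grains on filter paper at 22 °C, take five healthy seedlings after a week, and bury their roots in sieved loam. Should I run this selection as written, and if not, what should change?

What we need in each tube is GFP protein in root tissue, so let's follow it from the grain. The chip tells us that the endosperm makes GFP. Endosperm and embryo normally inherit matching alleles from the same pollen grain and embryo sac, so a positive chip is good evidence that the seedling carries the construct. Triploid dosage will vary the brightness, which we don't care about.

Next we keep events fitting 3:1. A hundred grains distinguishes that reasonably well from 15:1, but it only suggests one expressing locus. After bombardment, that locus can hold several rearranged copies in an arbitrary chromosomal setting. The rice actin promoter normally works in roots, yet an individual insertion can express in endosperm and be weak or silenced in the seedling. The only tissue we have actually scored is the chip, which we throw away.

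Then we germinate eight grains and take five. Chipping may cost us some to mould, but we need only about 63 percent to grow well, and spare positives are plentiful. Choosing healthy seedlings tells us nothing about expression, though. Because siblings share an insertion, one root-silent event could give us five blank tubes together.

Finally the roots go into loam, where GFP that was never present would look like GFP that had decayed quickly. We could not reconstruct the starting state afterwards. Just before burial, however, the roots are lying clean and accessible, and we already have the microscope. Looking takes little time and consumes no tissue, provided we can tell GFP from the roots' own autofluorescence.

We should run it with one change: check each seedling's roots for GFP just before burial, beside non-transgenic emmer roots of the same age at identical settings. Bury only clear positives, making up the 60 with verified spares from any event. Most events will probably pass, but root silencing is a credible risk that endosperm scoring cannot exclude.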